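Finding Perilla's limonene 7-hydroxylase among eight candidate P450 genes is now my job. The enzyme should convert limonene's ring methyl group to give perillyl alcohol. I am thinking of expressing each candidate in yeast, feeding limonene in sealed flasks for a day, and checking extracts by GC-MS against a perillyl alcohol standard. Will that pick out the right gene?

Perillyl alcohol is a primary alcohol, so I need to look for perillic acid as well. Day-long CYP81 yeast cultures give pinoxaden's acid without detectable alcohol in the medium, through further oxidation, I suspect. Should limonene behave similarly, I would reject the right gene.

I will follow perillyl alcohol, perillaldehyde and perillic acid at 3 and 24 hours, acidifying before extraction and derivatizing the acid for GC. Any candidate giving standard-matched acid above empty-vector levels stays on my shortlist, even without alcohol, and those giving nothing go into microsomal assays.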